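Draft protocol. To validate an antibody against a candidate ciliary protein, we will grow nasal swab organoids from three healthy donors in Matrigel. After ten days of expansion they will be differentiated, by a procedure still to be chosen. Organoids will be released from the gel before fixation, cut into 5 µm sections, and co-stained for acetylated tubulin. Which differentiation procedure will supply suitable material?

Comments. Poor antibody penetration through the gel is no concern, since you will stain thin sections of released organoids.

What matters more is that your target sits on a structure that must first be built inside a closed body of cells. Such structures probably need free space, so the right chemical signals may achieve little if the body has no cavity. Methods developed on naturally hollow material never have to provide one.

That applies to the lung protocols you are likely to consult. Swab-derived nasal organoids can remain largely solid through expansion and then develop few visible cilia. Your sections could be nearly blank in both channels, wasting the run or getting a good antibody rejected. The remedy is to open the lumens before differentiating, although the evidence is qualitative and other laboratories report mixed results, so test it on your donors.

1. On day 0, record the hollow fraction and lumen sizes. Switch a few comparison wells directly to differentiation medium.
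2. Give the rest Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Omit all growth factors and inhibitors, and refresh on day 2.
3. On day 4, check that both measures have risen. Change to complete PneumaCult-ALI, including heparin and hydrocortisone, plus 10 µM DAPT, and refresh every other day.
4. On days 10–14, score the fraction beating at about 400×, and fix well-ciliated cultures for sectioning.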